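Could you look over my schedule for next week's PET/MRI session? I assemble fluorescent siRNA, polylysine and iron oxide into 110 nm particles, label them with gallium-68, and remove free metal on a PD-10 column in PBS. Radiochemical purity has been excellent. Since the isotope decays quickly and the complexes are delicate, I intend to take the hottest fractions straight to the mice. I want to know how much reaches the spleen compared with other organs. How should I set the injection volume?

Make time to filter the pool first. Desalting into PBS can turn some of these complexes into micron-sized aggregates that may stick in lung capillaries, and radiochemical purity will not reveal them.

This week, rehearse with nonradioactive gallium, sizing after labeling, desalting and filtration. The main population must stay well below 220 nm, or the membrane will remove it too. Accept a filtrate with one peak and a polydispersity index under about 0.3. To settle your worry about fragility, run an agarose gel: free siRNA should appear only when heparin is added. Experience with this approach is limited to one platform, so measure your recovery too.

On the day, pool about 1 mL where fluorescence and activity coincide, and push it through a sterile 0.22 µm PVDF syringe filter. Expect to keep roughly four fifths. Count the filtrate and read its concentration against standards of the same particles, since it may be twentyfold weaker than your stock.

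Each mouse receives its mass times the dose per kilogram, divided by that concentration. Check that this volume is permitted and supplies enough gallium and iron for both scans.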